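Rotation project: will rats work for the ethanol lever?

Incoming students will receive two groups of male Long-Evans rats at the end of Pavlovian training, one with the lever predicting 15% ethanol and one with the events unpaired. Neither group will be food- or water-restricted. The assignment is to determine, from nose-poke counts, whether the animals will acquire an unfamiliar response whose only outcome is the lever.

1. Reserve four days in a row. Unlike a typical food-cue test, the first session here can miss the preference, brief habituation notwithstanding. It shows on only some of the following days.
2. Mark which rats engaged the lever in training, since only these sign-trackers display it.
3. Record your intended comparisons and multiple-test adjustment, so that you cannot simply pick the best day.
4. Swap the fluid port for the lever and flank it with apertures. Supply no ethanol, leaving the cue as the sole payoff.
5. Program 2.5-second presentations for active pokes one to three, then variable ratio 2. Leave the other aperture inert to measure background poking.
6. Time 30 minutes from the first active poke, so that slow starters get equal opportunity. Remove nonstarters after an hour.
7. Plot active minus inactive counts per day and group, adding confidence intervals and separating sign-trackers. Other labs' results are mixed, so confirm our timing.
8. Keep going as total poking falls, which is expected. Write your conclusion once all four sessions are in.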